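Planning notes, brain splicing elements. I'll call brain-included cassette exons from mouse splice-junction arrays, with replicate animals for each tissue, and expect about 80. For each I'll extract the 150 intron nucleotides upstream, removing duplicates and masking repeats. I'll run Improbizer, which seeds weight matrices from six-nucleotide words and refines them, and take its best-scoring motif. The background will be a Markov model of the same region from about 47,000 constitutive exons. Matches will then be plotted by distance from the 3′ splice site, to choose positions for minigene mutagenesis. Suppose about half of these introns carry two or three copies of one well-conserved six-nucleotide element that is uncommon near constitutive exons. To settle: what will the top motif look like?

If the mutagenesis eventually targeted the wrong positions, the likeliest hidden cause would be the acceptance of the best-scoring motif, since Improbizer returns a winner from any input. The question is whether a chance winner could beat this element. Eighty introns supply 12,000 nucleotides, in which a typical hexamer occurs roughly three times, and the luckiest of 4,096 words might reach a dozen or so. Matrix refinement inflates such scores somewhat. The supposed element, however, occurs about 100 times across 40 introns, and its length matches the seeds. Chance is very unlikely to compete with that.

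A second possibility is that ordinary splicing signals win, because a Markov background does not fully represent the positions of branch points, polypyrimidine tracts and the terminal AG. However, a background trained on the same intronic region absorbs much of the pyrimidine bias, and branch points are degenerate. These signals may appear among the other motifs, but they are unlikely to outscore a sharply defined word enriched roughly thirtyfold. The distance plot would also expose them by their narrow, familiar positions.

The top motif should therefore be the real element, appearing as a sharp six-nucleotide core, perhaps with weakly specified flanking positions. Strong matches should fall in about half of the introns, usually two or three times each, and be scarce near constitutive exons. Those matches are reasonable mutagenesis targets, and copies within an intron should be mutated together as well as singly, because they may act redundantly.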